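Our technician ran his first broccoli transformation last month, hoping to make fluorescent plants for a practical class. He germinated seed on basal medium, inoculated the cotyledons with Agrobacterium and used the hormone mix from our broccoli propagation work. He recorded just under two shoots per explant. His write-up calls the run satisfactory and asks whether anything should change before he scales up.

Try germinating the donor seed on 50 µM tenoxicam, with none in later media. Infection suppresses regeneration, and scaling up leaves that loss intact. Chinese cabbage makes about a third more shoots when pretreated this way, but gains nothing from dosing at co-cultivation or shoot induction. The drug is unreliable across Brassica crops, so compare all three timings separately against solvent controls, scoring shoots per inoculated broccoli explant.

The propagation mix may also supply too little auxin after infection. Keep its cytokinin and test increasing NAA on inoculated tissue.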